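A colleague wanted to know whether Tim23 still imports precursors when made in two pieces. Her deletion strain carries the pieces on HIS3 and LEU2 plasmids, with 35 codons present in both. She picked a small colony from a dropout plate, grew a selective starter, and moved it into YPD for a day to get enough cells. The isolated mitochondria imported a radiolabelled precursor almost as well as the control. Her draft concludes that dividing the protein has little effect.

The conclusion is not yet supported, because the YPD culture may have contained intact Tim23. The shared codons could let the plasmids recombine into a complete gene, and viability would not exclude those cells. Their ratio to split cells multiplies by 2^[t(1/Tr − 1/Ts)], where t is time and Tr and Ts are the revertant and split doubling times. Supposing two and four hours, that is 64-fold daily, pushing import towards normal.

She should restart from an early stock and use synthetic glucose medium lacking histidine and leucine at 30°C for every plate and culture, especially the last expansion. The full-length control needs both markers and the same medium. She should harvest in logarithmic phase and increase the volume if yield is low.

Each preparation then needs an immunoblot detecting both pieces, beside the control, since recombinants could retain both markers. Any showing full-length protein must be discarded. Evidence for such rapid reversion is limited, but blotting her leftover mitochondria would test for it directly.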